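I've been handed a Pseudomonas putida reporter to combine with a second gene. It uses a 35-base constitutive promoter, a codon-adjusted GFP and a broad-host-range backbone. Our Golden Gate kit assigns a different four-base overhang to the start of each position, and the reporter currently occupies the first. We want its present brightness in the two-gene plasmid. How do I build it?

With a promoter this short, changing position replaces DNA almost touching the core elements. Bacterial polymerase reaches upstream of those elements, which is probably why assembly junctions can affect strength. In E. coli, J23100 loses about twelvefold just by going from CIDAR MoClo scar A to E.

My overhang lies in the corresponding place, so I might mistake a junction effect for interference from the second gene. For P. putida that's only a suspicion, with no known size or direction.

The simplest course is to leave the reporter first. If it must move, I'll compare it alone behind both overhangs in P. putida. Given an unacceptable shift, I won't rely on a designed neutral spacer, since those behave erratically in E. coli. I'll screen about 190 clones with random 36-base spacers behind the worse junction against today's brightness, then verify the finished plasmid.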